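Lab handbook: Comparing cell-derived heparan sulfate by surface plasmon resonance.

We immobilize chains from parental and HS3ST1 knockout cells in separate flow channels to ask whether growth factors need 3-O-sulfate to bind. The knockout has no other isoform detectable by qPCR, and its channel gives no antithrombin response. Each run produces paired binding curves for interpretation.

Interpret matching curves as showing only that HS3ST1-dependent, antithrombin-binding sites are unnecessary.

1. Reserve chains from both preparations, because qPCR and antithrombin can both overlook surviving 3-O-sulfation. Most may survive, though evidence is limited.
2. Add carbon-13-labeled standards for several 3-O-sulfated motifs, since each can change differently.
3. Digest with heparin lyases I and II and include tetrasaccharides in LC-MS/MS, because they carry many of these sites.
4. Multiply native-to-standard area ratios by the standard amounts and compare genotypes. Name only lost structures as dispensable, because the chip tested no others.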